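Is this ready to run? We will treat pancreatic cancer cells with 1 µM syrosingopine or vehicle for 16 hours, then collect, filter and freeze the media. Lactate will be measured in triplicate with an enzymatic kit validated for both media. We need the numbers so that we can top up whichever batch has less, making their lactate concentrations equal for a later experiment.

Best answer: An endpoint taken after partly blocking an exit can be deceptive, since whatever is retained drives its own release harder. Cytoplasmic lactate can restore export despite real transporter inhibition, while a small fall in intracellular pH can lower output independently. Labs report differing outcomes, so anyone claiming that export limits glycolysis should check sustained flux against permeability and pH in their own line.

Those effects mislead only when medium lactate is used to infer what happened inside the cells. You just need to know what is in each bottle. Compensation may well make the batches similar, but the measured difference is still the amount to add.

Go ahead. Dilute samples into the kit's linear range, multiply the concentration difference by the batch volume, and add that much L-lactate from a concentrated stock.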